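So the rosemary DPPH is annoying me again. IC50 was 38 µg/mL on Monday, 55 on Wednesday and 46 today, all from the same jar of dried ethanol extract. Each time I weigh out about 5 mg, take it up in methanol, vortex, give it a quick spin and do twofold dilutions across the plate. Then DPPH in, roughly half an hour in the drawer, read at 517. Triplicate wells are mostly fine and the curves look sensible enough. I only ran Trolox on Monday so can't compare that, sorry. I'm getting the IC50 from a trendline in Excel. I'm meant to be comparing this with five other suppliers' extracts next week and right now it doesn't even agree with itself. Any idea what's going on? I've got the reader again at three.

My first suspect is the stock: 5 mg is hard to weigh accurately, and your spin may remove undissolved extract. Mix the jar, weigh 25 mg into 25 mL methanol and sonicate for ten minutes.

Next is varying DPPH strength or timing. Make it fresh, match the control absorbance between runs, cover the plate and time exactly 30 minutes. Excel could also contribute, so recalculate the old runs now by interpolating across 50% on log concentration. If they converge, it was the trendline.

At three, run three separately weighed stocks plus Trolox. Disagreement points to preparation, while agreement within about 10% suggests you're ready to confirm on another day.

Next week, run all six extracts together on three days. If drift persists, compare them relative to each plate's Trolox.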